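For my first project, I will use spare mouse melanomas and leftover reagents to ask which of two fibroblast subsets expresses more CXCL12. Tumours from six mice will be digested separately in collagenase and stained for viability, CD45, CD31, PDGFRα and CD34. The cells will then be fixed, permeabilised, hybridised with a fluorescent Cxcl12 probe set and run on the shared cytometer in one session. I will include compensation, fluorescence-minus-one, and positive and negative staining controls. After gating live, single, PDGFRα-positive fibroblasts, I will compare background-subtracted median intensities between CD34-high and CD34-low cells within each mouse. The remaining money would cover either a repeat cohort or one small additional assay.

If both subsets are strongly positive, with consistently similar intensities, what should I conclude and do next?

Comparing subsets within one tube is a strength, because they share the digestion, hybridisation and cytometer settings. Digestion could still alter their transcripts unequally, but it seems unlikely to bring two very different levels into agreement in all six mice. Endothelial cells can carry both CD34 and Cxcl12, but your CD31 stain lets you exclude them.

The subtracted background is less well matched. A fluorescence-minus-one tube lacks the probe altogether, so it cannot reveal probe sticking to fixed cells, which could make both subsets look alike. Your negative control covers this if it is an irrelevant probe on the same digest, read within each subset's gate. Modest differences in autofluorescence would hardly matter beside a strong, on-scale signal, so I would be inclined to believe the result.

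The larger risk lies in its interpretation. The probe measures RNA, whereas CXCL12 acts as a secreted protein, and cells with equal transcript levels may translate or release it at different rates. I cannot tell whether these subsets do, but six more mice measured in the same way would leave that question equally open.

Conclude that the subsets contain similar amounts of Cxcl12 mRNA per cell, and report the paired ratio with its confidence interval. Then spend the money on a CXCL12 ELISA of medium from equal numbers of sorted CD34-high and CD34-low cells, cultured only overnight to limit drift in their identity. Fixed cells cannot secrete, so freeze part of each digest viably before staining, and pool those portions if fibroblasts prove scarce.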